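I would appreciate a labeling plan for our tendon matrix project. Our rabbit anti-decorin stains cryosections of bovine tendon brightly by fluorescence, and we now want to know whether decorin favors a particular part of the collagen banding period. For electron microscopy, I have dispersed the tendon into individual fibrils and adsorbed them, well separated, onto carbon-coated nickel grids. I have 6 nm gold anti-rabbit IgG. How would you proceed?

A map made with an extra antibody layer, added by reflex because this is matrix, could blur the positions you want. An unconjugated bridge between primary and gold is worth using when epitopes are buried in dense matrix, which gold conjugates seem to penetrate poorly. Your fibrils lie separately on a grid, with their surfaces open to the solution. Adding up to 10–15 nm of linkage would cost precision within a period of only about 67 nm.

Use ordinary two-layer labeling.

1. Block the grids on drops of 2% BSA/PBS for 30 minutes.
2. Incubate with anti-decorin for about an hour, trying several dilutions and omitting it from one grid.
3. Wash thoroughly in PBS.
4. Apply your gold anti-rabbit at the supplier's recommended dilution for one to two hours.
5. Wash, fix in 2% glutaraldehyde, rinse in water, and negatively stain.

Check background on the no-primary grid, then plot particle positions across many periods. Even two antibodies displace the gold from its epitope, so interpret broad preferences only.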